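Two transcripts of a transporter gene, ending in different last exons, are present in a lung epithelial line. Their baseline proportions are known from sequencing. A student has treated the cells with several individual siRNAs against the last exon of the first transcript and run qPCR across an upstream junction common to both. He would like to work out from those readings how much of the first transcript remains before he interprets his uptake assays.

Start with what the common primers count. If the target makes up a fraction f of baseline transcripts, and treatment scales it by T and its sibling by S, the total relative to control is

C = fT + (1 − f)S.

This equation has two unknowns. Solving it as though the sibling were untouched gives

apparent T = T + (1 − f)(S − 1)/f.

The error term often matters, because an siRNA can reproducibly lift or depress an isoform it does not match. That movement is usually smaller than the target's, and its sign varies between siRNAs, so no single correction works. A rising sibling hides knockdown, while a falling one exaggerates it.

He therefore needs an assay for each last exon, run on every siRNA sample. He should calculate T, S and C as 2^(−ΔΔCt) against non-targeting controls, report T, S and T/S, and keep the first equation as a consistency check. Evidence on the size of sibling shifts is thin, but three independent transfections will show which recur beyond control noise.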